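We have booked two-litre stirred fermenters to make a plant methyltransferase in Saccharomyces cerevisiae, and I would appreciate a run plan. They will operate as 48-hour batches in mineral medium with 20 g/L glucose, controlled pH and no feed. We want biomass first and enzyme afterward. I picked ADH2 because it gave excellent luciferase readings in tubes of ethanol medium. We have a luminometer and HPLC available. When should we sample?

Use the first runs to choose the promoter. Your tubes measured cells raised on ethanol, while the fermenters will contain cells that have just exhausted glucose. In mineral medium, ADH2 output after that change can be lower by well over tenfold, and you cannot assume that pH control will rescue it.

Make SSA1 the lead candidate, since its expression climbs across the shift and peaks at roughly two days. Include HXT7, which peaks at roughly one day, and retain ADH2 for comparison. Integrate the luciferase constructs at the same site with the same terminator, and add a TEF1 benchmark and a reporter-free control.

Sample during early growth, every four hours around glucose depletion, and onward to 48 hours. Locate the shift by measuring glucose and ethanol on the HPLC. Assay luciferase in lysates, subtract background and divide by biomass. Favour low early readings combined with high absolute readings during production.

The support for SSA1 is limited and comes from GFP, which accumulates, so luciferase may peak at another time. Finish by comparing methyltransferase yield and growth with the best two promoters, checking that stress does not activate SSA1 early.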